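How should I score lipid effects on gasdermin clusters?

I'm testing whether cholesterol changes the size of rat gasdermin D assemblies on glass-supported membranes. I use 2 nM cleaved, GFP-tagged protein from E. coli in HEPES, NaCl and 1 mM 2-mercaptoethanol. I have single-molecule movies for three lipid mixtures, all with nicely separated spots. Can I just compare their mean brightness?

Check the mercaptoethanol first, because it may be why your spots are so well separated. At your concentrations it sharply reduces membrane retention of mouse gasdermin D, as do DTT and TCEP. Mean brightness misses everything that washed off. Not every lab sees the same thing, and rat protein may differ, so test yours.

Repeat each mixture with zero and 1 mM reductant, desalting the protein and protease stocks beforehand. Hold anionic lipid constant, for example at 1 mol% PI(4,5)P2, and include uncleaved protein. Count spots per square micrometer, adjusting for any dilution. If mercaptoethanol lowers the count, do the cholesterol experiment without it. Then fit Gaussian peaks at whole multiples of single-GFP brightness, correct for dark GFP, and report size and density separately.

Also, don't assume you have bare cysteines to protect. The mouse protein can come out of E. coli S-acylated. Cap free thiols with N-ethylmaleimide, split the sample with and without hydroxylamine, pull down newly exposed thiols and blot. Enrichment after hydroxylamine points to acylation.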